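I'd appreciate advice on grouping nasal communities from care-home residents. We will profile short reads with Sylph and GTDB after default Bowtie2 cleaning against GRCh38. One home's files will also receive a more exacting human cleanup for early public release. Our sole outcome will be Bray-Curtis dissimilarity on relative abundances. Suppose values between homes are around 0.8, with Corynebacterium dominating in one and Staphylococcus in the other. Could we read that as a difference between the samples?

Yes. Strict host filtering would not account for a difference of that size in your outcome.

Unequal filtering is a serious problem when the outcome is a species count. In nasal reads already cleaned with default Bowtie2 against GRCh38, another pass using `--very-sensitive-local` with mates unpaired leaves Sylph reporting only about one species in three. It also lowers Shannon diversity and raises evenness. Comparisons of those measures need identically filtered samples.

You, however, will be measuring abundance-weighted composition, which that pass barely moves. Bray-Curtis is driven mainly by the organisms that make up most of each profile. A value near 0.8, with different dominant genera, is far beyond the small shift the filter produces. This holds whether the species it removes are real bacteria or artefacts of human reads, so you need not resolve that open question.

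Proceed in the ordinary way.

1. Prepare the release files with Bowtie2 `--very-sensitive-local` against T2T-CHM13. Align the mates independently and reject both when either maps. Use the same recipe when the second home's data are due for deposition.

2. Profile every sample with the same Sylph version, parameters and GTDB release.

3. Express each profile as relative abundances summing to one. For each pair of samples, add up the absolute differences in abundance across species and divide by two. This gives the Bray-Curtis dissimilarity.

4. Cluster or ordinate the resulting matrix, and compare dissimilarities within each home with those between homes.

5. Identify the abundant taxa that separate the groups, and record each home's filter settings and reference in your methods.

There is no need to delay this analysis to trace discarded reads or reprocess either home's files. If the profiles separate as you suppose, report that the samples from the two homes differ in bacterial composition.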